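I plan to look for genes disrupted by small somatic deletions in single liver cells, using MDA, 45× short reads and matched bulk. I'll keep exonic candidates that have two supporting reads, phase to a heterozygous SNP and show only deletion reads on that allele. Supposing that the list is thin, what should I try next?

**Best answer:** Look at your rejects. You have made a textbook property compulsory, and real examples that fail to display it will never reach your list. Water laboratories meet this with Legionella pneumophila: for unknown reasons, some isolates grow without the supposedly essential cysteine and are wrongly dismissed.

Your compulsory property is a spotless haplotype, so some disrupted genes will be reported as intact.

Mismapped or mis-clipped reads from true deletions can pass for reference, and forbidding them costs about three deletions in ten. Refilter, discarding a candidate if its haplotype has two or more non-supporting reads, or the other haplotype has any supporting read. More chimeras will enter, so model each cell's candidate rate as a constant plus an error term that decays with support. Keep calls from the lowest support level that brings estimated errors under 10%.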